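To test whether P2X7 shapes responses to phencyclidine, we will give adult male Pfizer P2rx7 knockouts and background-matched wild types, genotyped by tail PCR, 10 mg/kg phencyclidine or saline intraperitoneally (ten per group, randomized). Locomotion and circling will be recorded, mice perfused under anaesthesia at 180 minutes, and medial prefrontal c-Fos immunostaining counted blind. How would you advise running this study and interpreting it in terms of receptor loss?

I'll start with what the targeting cassette actually does. In the Pfizer line it disrupts the last coding exon, exon 13, which encodes the long cytoplasmic tail. The promoter and the exons for the ATP-binding and transmembrane regions remain. Upstream sequence can still be transcribed, and splice variants with shortened C termini escape the disruption, including in brain. These forms traffic poorly and give much weaker currents, so I expect a major loss of function, but I cannot assume that the cortex lacks P2X7 products. Tail PCR only confirms the allele, and a C-terminal antibody would show a reassuring blank even with truncated protein present.

The cassette also brings linked embryonic stem cell DNA, which includes the neighbouring P2rx4 gene and survives backcrossing. That is less likely to drive a large drug response than losing full-length P2X7, but it limits attribution even with matched backgrounds.

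Injection and a novel arena induce c-Fos themselves, which habituation and saline groups should cover. Anaesthesia minutes before perfusion is too brief to change c-Fos protein much, and 180 minutes is reasonable after a drug acting this long.

I would run the comparison, preferably in littermates, and test the genotype by treatment interaction, but describe the mice as lacking full-length P2X7. In separate unfixed prefrontal tissue, I would run RT-PCR across upstream exons, the disrupted region and the alternative 3′ ends, expecting upstream transcripts to persist. Whether they yield meaningful receptor activity there needs testing, with a validated extracellular-domain antibody and an antagonist-sensitive BzATP response. An altered phencyclidine response would implicate the full-length receptor or its tail, while an unchanged one would not exclude a role for P2X7. Before claiming an effect of receptor loss, I would give a brain-penetrant antagonist such as JNJ-47965567 to both genotypes. It should mimic the mutation in wild types and add nothing in mutants if the residual products are unimportant.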